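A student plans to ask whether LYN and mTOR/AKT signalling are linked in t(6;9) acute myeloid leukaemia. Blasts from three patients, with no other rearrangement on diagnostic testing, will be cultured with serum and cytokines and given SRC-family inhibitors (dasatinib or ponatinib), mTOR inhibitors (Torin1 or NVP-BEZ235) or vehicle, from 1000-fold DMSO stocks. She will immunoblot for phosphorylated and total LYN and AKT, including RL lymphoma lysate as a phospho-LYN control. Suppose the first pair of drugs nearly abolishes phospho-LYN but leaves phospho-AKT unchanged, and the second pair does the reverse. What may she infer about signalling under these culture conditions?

Inhibitor experiments are easiest to interpret in uniform cell lines with known drivers, and they rely on the drugs reaching their targets. Primary blasts are more variable, but here each drug pair nearly abolishes its own readout, demonstrating activity. The vehicle controls for the 0.1% DMSO.

Dasatinib and ponatinib also inhibit ABL1. For that to mislead, ABL1 would have to sustain LYN phosphorylation, or its inhibition would have to offset a fall in phospho-AKT almost exactly. Neither is likely without an ABL1 fusion, particularly as both drugs inhibit LYN directly. Hitting additional kinases also does little to weaken the observation that AKT is unaffected.

Serum and cytokines could maintain AKT phosphorylation through parallel routes and conceal a LYN contribution. That is plausible, but it limits extrapolation to patients without changing what is required in this medium.

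Provided the antibody detects LYN's activating site, she may infer that the two signals are largely independent in these three samples under these conditions. AKT phosphorylation at the measured site does not require LYN activity, and LYN phosphorylation does not require mTOR activity over the treatment period. Convergence further downstream remains possible.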